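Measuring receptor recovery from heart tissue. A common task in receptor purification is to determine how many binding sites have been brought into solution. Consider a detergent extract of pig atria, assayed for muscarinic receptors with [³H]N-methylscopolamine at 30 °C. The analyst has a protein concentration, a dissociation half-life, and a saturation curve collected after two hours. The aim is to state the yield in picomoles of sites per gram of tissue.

A yield is only comparable between extracts if binding has settled. Waiting five dissociation half-lives does not guarantee this, because solubilized receptors can bind in excess early and then relax, apparently toward lower affinity. M2 receptor extracted from Sf9 cells with digitonin peaks in about 20 minutes and requires about 15 hours for an equilibrium assay. Whether an atrial extract does likewise must be measured.

Specific binding is therefore followed at concentrations below, near, and above Kd, frequently in the first hour and again at 3, 6, 9, 15, and 21 hours. A fall that stops at a nonzero level favors redistribution. The assay time is then chosen within that plateau at every concentration and checked against an independent saturation curve.

A fall that continues suggests inactivation. This is a real concern with atrial extracts, which can lose about a fifth of their binding over 30 hours at 30 °C and deteriorate faster at 37 °C. In ambiguous cases, saturating radioligand is added late, since weakened sites can refill and destroyed sites cannot. The reported yield should name the radioligand, time, and temperature.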